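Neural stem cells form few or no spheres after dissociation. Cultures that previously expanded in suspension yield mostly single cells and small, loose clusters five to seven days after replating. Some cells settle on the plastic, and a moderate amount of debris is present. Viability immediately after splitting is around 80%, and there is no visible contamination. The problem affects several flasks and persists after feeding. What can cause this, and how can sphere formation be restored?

The likeliest cause is dissociation stress combined with replating too sparsely. Viability of 80% is somewhat low, and dye exclusion misses cells that die over the following day, leaving debris and too few survivors to support one another. Passage spheres at about 100 to 200 µm, before their centres darken. Use Accutase for five to ten minutes at 37°C, triturate gently without bubbles, and wash at about 200 g for five minutes. Reseed at 100,000 to 200,000 viable cells per mL, accepting some small clumps. For human cells, 10 µM Y-27632 for the first 24 hours often improves survival.

The next suspect is the medium, especially with several flasks affected, since feeding from the same faulty bottle would change nothing. Make a new batch with fresh EGF and FGF2 at 20 ng/mL each, a different lot of B27 or N2, and heparin at 2 to 5 µg/mL if normally used. Replenish growth factors every two to three days and warm only what is needed, because FGF2 decays quickly at 37°C.

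Attachment may also contribute. Settled cells that spread and extend processes suggest a change of plastic, serum carryover or differentiation from weak growth factors. Use ultra-low-attachment vessels and avoid stopping digestion with serum. Round, shrunken cells are more likely dying.

To separate these causes, compare the usual and gentler dissociation in old and fresh medium, at equal density in a low-attachment plate. Check viability at 24 hours and spheres at days three to five. Rescue by gentle handling implicates the split, while rescue by fresh medium implicates the reagents. Test for mycoplasma too, as it is invisible.

Meanwhile, spin down the struggling cultures and reseed in a smaller volume of fresh medium without dissociating again. If they have not recovered within a week, thaw an earlier passage, since ageing cultures lose sphere-forming capacity. Lines that repeatedly tolerate dissociation badly are better passaged by chopping spheres or expanded on laminin.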